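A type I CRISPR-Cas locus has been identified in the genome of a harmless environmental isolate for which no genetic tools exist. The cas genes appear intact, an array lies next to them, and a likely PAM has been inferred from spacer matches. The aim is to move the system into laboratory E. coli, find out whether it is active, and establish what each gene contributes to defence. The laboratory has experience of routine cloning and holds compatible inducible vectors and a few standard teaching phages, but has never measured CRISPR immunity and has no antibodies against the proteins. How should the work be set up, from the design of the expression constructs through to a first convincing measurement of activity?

Express the system from inducible plasmids and measure interference by transformation efficiency, which needs no antibodies and gives a clear numerical result.

Identify the subtype, then clone the Cascade genes as one operon with a good E. coli ribosome binding site, preserving gene overlaps. Put cas3 under a separate promoter, and add a synthetic, promoter-driven array of two native repeats flanking a native spacer. Fit these onto two low or medium copy vectors, leaving a third compatible origin for the target. Cas1 and Cas2 are unnecessary for interference, although a Cas2/3 fusion should stay whole. BL21-AI suits T7 vectors and lacks its own cas genes. Clone with 0.2% glucose to limit leakage, and sequence everything.

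Build a multicopy target plasmid carrying the protospacer beside the predicted PAM, checking orientation carefully, plus controls with no protospacer and a disrupted PAM. Induce for two to three hours, starting with 0.2% arabinose and 0.1 mM IPTG as appropriate, make the cells competent, and transform with 10 ng of each plasmid. Spot tenfold dilutions on inducing plates selecting all plasmids. A hundredfold target-specific drop across three independent cultures, abolished by a non-targeting spacer, is convincing.

Next, delete each gene in frame and complement it to exclude polar effects. Include Cas3 nuclease and helicase point mutants. Score these against Cascade without Cas3 as well as the complete system, because binding alone may reduce transformation, and credit only the excess to Cas3. Targeting a GFP promoter without Cas3 helps separate DNA binding from destruction, since Cascade alone represses transcription. Test Cas1 and Cas2 separately by PCR for expansion of an array carrying its native leader.

If nothing happens, try 25 to 30 °C, other spacers and alternative PAMs, or a randomised PAM library. Then Strep-tag one subunit and look for copurifying partners and crRNA on stained gels. Missing subunits may need better ribosome binding sites or codon optimisation.

Finally, confirm defence by plaque assays with virulent lambda, using two or three spacers. Avoid T4, whose modified DNA can mask activity. Include the strain without Cas3 here too, especially if you use M13, which type I-F1 Cascade can suppress on its own, making the nuclease look dispensable.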